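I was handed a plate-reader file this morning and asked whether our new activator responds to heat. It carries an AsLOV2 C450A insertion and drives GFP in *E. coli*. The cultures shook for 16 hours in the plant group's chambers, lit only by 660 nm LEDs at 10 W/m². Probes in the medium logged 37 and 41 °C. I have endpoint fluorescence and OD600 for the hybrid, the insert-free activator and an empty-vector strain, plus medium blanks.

Most people would start by dividing the normalized 37 °C signal by the 41 °C signal. Before I do that, I need to think about the lamps, because C450A does not guarantee dark behavior through a night of illumination. Around 6 W/m² of blue light for 16 hours can turn such a hybrid off, probably by reducing its flavin. That would lower my reference and hide a thermal response.

These chambers delivered 10 W/m² × 57,600 s, or about 580 kJ/m², which sounds like plenty. However, it was all at 660 nm. The oxidized flavin in a resting LOV domain absorbs blue and near-ultraviolet light and has essentially no absorption in the deep red. As far as the domain is concerned, these cultures grew in darkness. A little room light on the way to the reader should hardly change the GFP already present. I can use the ordinary ratio.

First, I will subtract the medium blanks from fluorescence and OD600.

Second, I will divide corrected fluorescence by corrected density for every culture, so that poorer growth at 41 °C does not pass for repression.

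Third, I will divide the hybrid's 37 °C value by its 41 °C value in each replicate and report the average fold repression with its spread. The probes were in the medium, so I can trust the temperature labels.

Fourth, I will calculate the same ratio for the insert-free activator. It should stay high at both temperatures. If it falls as much as the hybrid, I cannot credit the insert.

Fifth, I will compare the warm hybrid cultures with the empty-vector background. If they are indistinguishable, I will note that background limits the measurable repression.

If the hybrid drops toward background while the insert-free activator holds up, I will report thermal switching. The red lamps give me no reason to correct the values or request another run.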